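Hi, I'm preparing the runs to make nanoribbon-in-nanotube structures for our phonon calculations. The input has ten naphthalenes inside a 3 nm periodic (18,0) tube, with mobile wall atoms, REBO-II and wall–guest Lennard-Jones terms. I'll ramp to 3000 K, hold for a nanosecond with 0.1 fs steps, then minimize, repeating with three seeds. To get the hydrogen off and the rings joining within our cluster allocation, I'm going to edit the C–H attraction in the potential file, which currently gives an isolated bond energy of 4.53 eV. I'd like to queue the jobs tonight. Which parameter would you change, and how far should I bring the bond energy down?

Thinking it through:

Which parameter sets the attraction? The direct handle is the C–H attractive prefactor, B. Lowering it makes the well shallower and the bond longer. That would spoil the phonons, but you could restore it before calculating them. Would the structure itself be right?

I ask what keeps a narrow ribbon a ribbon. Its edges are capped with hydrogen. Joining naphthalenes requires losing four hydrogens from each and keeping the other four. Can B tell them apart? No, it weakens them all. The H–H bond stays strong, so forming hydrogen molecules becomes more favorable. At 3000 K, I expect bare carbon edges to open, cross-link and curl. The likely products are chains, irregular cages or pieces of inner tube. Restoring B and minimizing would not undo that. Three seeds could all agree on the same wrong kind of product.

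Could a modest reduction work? It might. Hydrogen cannot leave the periodic tube, so it can come off and reattach. Sites that fuse become locked into C–C bonds, while exposed edges can be capped again if C–H remains strong enough. The potential need not tell the sites apart in advance.

Can I calculate where that happens? No, the range is a finding from a small set of simulation experiments. Ribbons form at about 3.7 to 4.0 eV. At the standard strength hydrogen blocks fusion, while a cut of 1 eV or more favors bare, curled carbon. Pushing for fast hydrogen loss could spend your allocation on the phonons of a cage.

Which edit gives the right depth? Leave B unchanged and raise the attractive C–H exponent β from 1.4344 to 1.54 Å⁻¹, for a bond of about 3.8 eV. Delete no hydrogen during the run.

Is one value enough? The window can be just 0.01 or 0.02 wide, so tonight I would queue your three seeds at 1.54, with single runs across 1.50 to 1.57 in steps of 0.01. Keep the setting that gives a flat strip of hexagons with hydrogen along its edges. Separate hydrogen-rich fragments mean β should rise, and bare curled carbon means it should fall. Restore the original potential and relax the chosen structures before calculating phonons.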